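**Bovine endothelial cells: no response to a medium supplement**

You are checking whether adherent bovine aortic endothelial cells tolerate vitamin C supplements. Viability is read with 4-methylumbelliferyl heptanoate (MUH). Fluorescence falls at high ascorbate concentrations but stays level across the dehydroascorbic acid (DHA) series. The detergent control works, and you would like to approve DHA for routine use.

**Possible cause.** MUH measures a well's total esterase activity, which can hold steady despite a shortfall in cells. In glioblastoma cultures it can miss a DHA effect as large as about half. That evidence is narrow, so find out whether your endothelial cells behave similarly. Responses to detergent and ascorbate cannot settle this.

**Remedy.** Repeat the DHA series on separate 24- and 48-hour plates, adding the protein stain sulforhodamine B (SRB).

1. Straight after reading MUH, wash those wells twice with cold PBS.
2. Fix in 10% trichloroacetic acid for 30 minutes at 4 °C, rinse four times with water and dry.
3. Stain for 10–30 minutes with 0.4% SRB in 1% acetic acid, rinse with 1% acetic acid and dry.
4. Dissolve in 10 mM Tris base and read absorbance at 520 nm minus 620 nm.
5. Express both assays as 100 × (treated − blank) / (untreated − blank), and count parallel wells.

Report both assays. If protein and counts decline while fluorescence holds, let protein and counts decide which concentrations you approve.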